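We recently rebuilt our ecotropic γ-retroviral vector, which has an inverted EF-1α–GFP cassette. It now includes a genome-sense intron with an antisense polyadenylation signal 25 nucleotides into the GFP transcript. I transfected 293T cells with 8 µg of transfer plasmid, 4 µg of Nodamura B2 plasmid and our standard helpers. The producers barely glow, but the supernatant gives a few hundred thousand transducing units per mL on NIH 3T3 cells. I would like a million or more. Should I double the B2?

Try removing it instead. Your insert stops the antisense transcript before it can form much double-stranded RNA, so B2 has lost its purpose and may now be reducing yield. Dim producers are expected when termination works.

Set up at least three pairs of preparations. Give one member of each pair your current mix, and give the other 4 µg of empty plasmid in place of B2. Change nothing else. The penalty rests on limited evidence, so this comparison will tell you how much it matters in your hands.

Dilute each harvest onto 3T3 cells and use wells that are less than 20% green. Calculate TU/mL as green fraction × cells seeded ÷ mL of supernatant. Around one to a few million is a reasonable expectation without B2. Also compare the brightness of positive cells with an insert-free control, which they should match if splicing is efficient.

Should titer stay low, check for splice sites flanking the packaging signal. They could compete with your intron, in which case move the cassette to a backbone lacking them.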